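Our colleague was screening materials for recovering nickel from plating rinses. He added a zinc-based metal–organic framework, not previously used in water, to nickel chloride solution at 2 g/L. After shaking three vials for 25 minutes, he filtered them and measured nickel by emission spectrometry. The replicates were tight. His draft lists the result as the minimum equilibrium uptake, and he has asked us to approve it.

Readings like these record the balance between metal captured and metal released up to the moment of filtration. A fresh framework may bind metal within minutes, then reorganise into a solid that holds less. Every vial would follow the same course, so tight replicates cannot justify the word "minimum".

With copper, ZIF-8 can settle around 20–25% below its half-hour uptake, even when sorbent is plentiful. Evidence across laboratories is inconsistent, and that figure cannot be carried over to nickel or another framework. Anyone using this material needs to check it directly.

We recommend sampling about nine times over the first two hours, then at 6 and 24 hours. He should plot dissolved nickel before fitting anything and look for a rebound larger than the scatter. Equilibrium uptake is the concentration drop at the steady late level, divided by the 2 g/L dose. Any peak should be listed separately as transient. If diffraction shows a new phase, the plateau belongs to that phase. Meanwhile, the entry should read "uptake at 25 minutes".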